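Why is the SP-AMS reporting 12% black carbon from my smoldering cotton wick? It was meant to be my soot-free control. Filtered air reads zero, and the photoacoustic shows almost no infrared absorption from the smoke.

That 12% is most likely organic smoke being counted as black carbon. So much real soot would absorb clearly in the infrared, so your wick is probably fine, and filtered air only rules out instrument background.

There are two likely routes. Smoldering cellulose makes tarry material that can absorb weakly at 1064 nm and probably chars in the laser, giving real carbon cluster ions, mainly C5+ and larger. Ordinary organic fragmentation also produces some bare carbon ions, especially C1+, which the analysis may assign to black carbon.

Check the existing spectra first, separating C5+ from C2H4O2+ at m/z 60. If C5+ and larger clusters dominate, recalculate both black carbon and your calibration from C1+ to C4+ only. Wick smoke may differ from vegetation smoke, so check the result against the photoacoustic. If the signal is mostly C1+, requantify from C3+, scaled to your calibration soot, and inspect the high-resolution fit at m/z 36. Then alternate laser on and off on steady smoke, with the tungsten vaporizer fitted. Carbon ions that persist with the laser off are organic fragments, which you can subtract in proportion to the organic signal. Clusters that appear only with it on point to charring. Lowering the laser power may reduce that, but it can also cost you sensitivity to real soot.

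For a cleaner control, use nebulized sebacate oil (DEHS) or ammonium sulfate. Keep the wick as an interference test, lighting it away from the inlet to avoid ignition soot. Don't subtract a flat 12% from other samples, because the artifact varies with fuel and burning conditions, and rely on the photoacoustic if smoldering samples still read high.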